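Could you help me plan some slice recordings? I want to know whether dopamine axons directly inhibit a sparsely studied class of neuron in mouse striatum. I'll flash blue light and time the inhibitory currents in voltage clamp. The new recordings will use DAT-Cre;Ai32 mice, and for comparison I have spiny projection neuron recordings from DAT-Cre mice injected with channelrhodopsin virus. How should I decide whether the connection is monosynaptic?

Record a new spiny neuron reference in your Ai32 mice. Inhibitory currents from dopamine axons start later with Ai32 than with virus, so your existing benchmark could make a direct connection look polysynaptic. Lower channelrhodopsin expression probably explains the lag, although altered terminal excitability or release could also.

Give target and reference cells identical flashes, temperature and drugs. One workable recipe is wide-field 473 nm light for 1 ms at 5 mW/mm², every 30 seconds at 32–34°C, with 10 μM NBQX, 10 μM R-CPP and 2–5 μM CGP55845. Copying the viral recording conditions will not remove the lag.

In every sweep, measure from flash onset to current onset. Take each cell's mean as its latency and the standard deviation as its jitter, and compare them separately. In dorsal striatum jitter is low with either route, so tight timing cannot justify mixing them.

Matching the Ai32 reference with low jitter supports a direct connection without proving it. Late, variable responses with failures suggest marginal or polysynaptic activation. Base your call on the Ai32 cells, and report viral latencies separately.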